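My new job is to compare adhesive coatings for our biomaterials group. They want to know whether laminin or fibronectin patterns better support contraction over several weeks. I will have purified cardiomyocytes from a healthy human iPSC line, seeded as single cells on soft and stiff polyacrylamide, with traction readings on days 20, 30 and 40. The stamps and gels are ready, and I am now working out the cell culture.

I could easily blame a coating for losses caused by feeding. Cells switched back to glucose start out larger and stronger at day 20, yet weaken and die earlier, especially on stiffer substrates. My default will be uninterrupted lactate purification medium: 4 mM sodium DL-lactate in glucose-free RPMI 1640, with glutamine and insulin-containing B27. I'll replate in it and renew it on alternate days through day 40, omitting glucose recovery. Findings differ among labs, so I should verify this against glucose on every coating and stiffness for the full period.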